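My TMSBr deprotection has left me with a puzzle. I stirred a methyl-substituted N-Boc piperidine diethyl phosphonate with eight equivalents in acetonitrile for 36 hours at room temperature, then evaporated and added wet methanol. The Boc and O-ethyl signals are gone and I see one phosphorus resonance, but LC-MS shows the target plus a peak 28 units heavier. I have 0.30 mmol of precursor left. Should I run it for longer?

More time could make this worse. With the O-ethyl signals gone, the heavier compound is probably N-ethyl amine. Confirm this by finding an ethyl methylene near 3.2 ppm, since the monoester's would lie near 3.9 ppm. Ethyl bromide released from the esters can attack the unmasked nitrogen even without added base, and evaporation comes too late.

Repeat with 3-mercaptopropyl silica and triethylamine present together to trap it. The supporting evidence is limited, so first try a fraction of the following recipe.

Suspend 0.30 mmol of precursor, 1.0 g of dry thiol silica (1.2 mmol/g) and 1.2 mmol of triethylamine in dry acetonitrile under nitrogen. Introduce 2.4 mmol of TMSBr slowly at 0 °C, warm to room temperature, and stop when quenched samples show complete cleavage. Filter, rinse with acetonitrile and concentrate. Give the residue an hour in aqueous methanol, and extract the silica with that solvent too. Desalt before repeating the NMR, because triethylammonium imitates an N-ethyl group. If the impurity remains, raise the thiol charge and stop sooner.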